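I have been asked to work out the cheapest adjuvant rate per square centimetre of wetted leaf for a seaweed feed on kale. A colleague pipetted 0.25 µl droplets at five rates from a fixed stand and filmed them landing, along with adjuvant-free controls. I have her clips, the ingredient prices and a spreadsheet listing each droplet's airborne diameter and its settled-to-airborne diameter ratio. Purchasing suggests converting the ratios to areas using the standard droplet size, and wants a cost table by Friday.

What catches my eye is that these droplets contained surfactant, left a pipette and were sized by a camera. They could have held bubbles, particularly at the higher rates, and a silhouette counts air as though it were feed. For a given footprint, a droplet that is one-quarter air has a ratio about 9% too low. Converting that with the standard size would leave the area about 17% too low and the cost per area about a fifth too high. I could end up rejecting the best buy.

So I need real footprints before I touch the prices.

First, I will confirm that all ratios were read at a common time after settling. Volume and height already match.

Second, and most important, I will multiply each ratio β by that same droplet's airborne diameter D₀. This returns the footprint width D and cancels any inflation. Then A = πD²/4, which is approximate because it assumes a circle.

Third, I will compare each D₀ with the diameter of the liquid alone, Dₗ = (6V/π)^(1/3), or 0.782 mm. Where the excess is beyond the scatter of the controls, I will flag the droplet and estimate its air fraction as 1 − (Dₗ/D₀)³. I will also search the clips for bubbles. Oversized droplets without any would send me to the balance to check the delivered volume.

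Fourth, I will plot D₀, bubble frequency, A and β against rate. A rising D₀ beside a falling β would point to the denominator.

Fifth, I will divide the cost of 0.25 µl of each mixture by its mean area in square centimetres, and list the extra area each rate increase buys. I will repeat this with bubble-free droplets, because bubbly ones can burst into wider films.

Support for the bubble effect is narrow and qualitative, so I won't assume it occurred until I have looked. My table will also say that nozzle spraying and retention could change the order.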